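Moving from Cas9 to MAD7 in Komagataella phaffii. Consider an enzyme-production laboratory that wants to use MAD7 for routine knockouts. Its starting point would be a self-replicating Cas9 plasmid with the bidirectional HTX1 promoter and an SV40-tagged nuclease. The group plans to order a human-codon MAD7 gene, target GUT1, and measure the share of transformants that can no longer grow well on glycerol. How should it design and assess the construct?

Replace the nuclear localization signal along with the nuclease. SV40 serves Cas9 well, but human-codon MAD7 carrying it gives few or no GUT1 mutants in this system, and trying more guides would miss the fix. Put the NLS from the yeast's own Set7 protein on the C-terminus instead, and editing is far better.

The coding sequence comes next. With Set7, different human codon optimizations edit anywhere from about a fifth to nine-tenths of colonies. Copy exactly one that already edits well with Set7, declining vendor reoptimization, or compare several if you have none. Use Inscripta's E. coli guide scaffold.

Check the build against an SV40 version, and do so again before assuming the advantage at another locus or with another promoter. Transform 100 ng of each with the same proven GUT1 guide at a TTTN PAM. Score about 40 random colonies each for poor growth on 1% glycerol minimal plates with normal growth on YPD. If both rates are high, the NLS is not limiting with that guide. If both are low, examine the coding sequence, scaffold and guide expression. If Set7 is far higher, keep it.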